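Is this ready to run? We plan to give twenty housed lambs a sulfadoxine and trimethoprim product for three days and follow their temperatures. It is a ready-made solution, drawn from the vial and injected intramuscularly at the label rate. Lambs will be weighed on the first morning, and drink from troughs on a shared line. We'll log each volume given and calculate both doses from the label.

Guessed body weights often spoil mg/kg figures, but you are weighing every lamb.

Taking two doses from one label does make me ask whether anything could part the ingredients before they reach the animal. That requires a stage where one can be left behind, such as standing in a watery concentrate or running through plumbing. When such products are pumped into drinking lines, trimethoprim can dwindle to about 5% of target while the sulfonamide arrives nearly in full, probably because it precipitates. There, each needs a trough assay.

Your solution goes from vial to syringe to lamb, and the water line carries none of it. With no such stage, the labelled ratio is the ratio given. Go ahead as planned: multiply the volume injected in mL by each labelled concentration in mg/mL, divide by body weight, and report both administered doses.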